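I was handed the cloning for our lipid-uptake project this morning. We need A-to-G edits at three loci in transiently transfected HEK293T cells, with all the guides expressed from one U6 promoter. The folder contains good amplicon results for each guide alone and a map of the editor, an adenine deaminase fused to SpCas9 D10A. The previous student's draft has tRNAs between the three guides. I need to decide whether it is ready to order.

I wondered briefly whether I could drop the tRNAs. That would be my starting point with an engineered dead Cas12j-8 editor, which can work from a plain repeat-spacer array in these cells despite losing its processing activity in vitro.

But my map says SpCas9. Its single-guide RNAs each need their own scaffold, and Cas9 does not cut them out of a tandem transcript. The Cas12j-8 behaviour gives me no grounds for removing anything. The tRNAs have a clear job here, because cellular RNase P and RNase Z cut at their ends and release the guides.

I will keep the draft. Before ordering, I will confirm that every spacer has a complete scaffold, that the tRNA junctions are correct and that no internal run of thymines could end U6 transcription early. I will sequence the whole cloned insert, since repeated parts can recombine. Then I will compare it with the individual guides and their mixture at equal editor and total guide DNA, and use it if it keeps pace with the mixture.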